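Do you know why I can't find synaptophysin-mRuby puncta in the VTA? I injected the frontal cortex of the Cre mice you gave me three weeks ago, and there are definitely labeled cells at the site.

My first suspicion is that the line labels cells that don't project there, so check its name on the cage card.

1. The cell type may be wrong. Cortical input to VTA comes mainly from layer 5 pyramidal tract neurons, which Tlx3, Cux2 and Ntsr1 lines largely miss. Try Rbp4-Cre, or wild types with co-injected AAV-Cre.
2. The puncta may be too faint. Use an antibody validated for mRuby, since many anti-RFP antibodies miss it, add TH to locate the VTA, and image by confocal at 60x.
3. Three weeks may be slightly short. Give any remaining mice five or six.

Look at other targets in your existing sections first. Bright puncta in striatum or thalamus with none in the pons suggest the line, whereas faint labeling everywhere suggests detection or timing. In medial prefrontal cortex, Ntsr1-Cre may label mainly layer 5a cells projecting to accumbens or layer 6 cells projecting to thalamus. This varies between colonies, so check both targets.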